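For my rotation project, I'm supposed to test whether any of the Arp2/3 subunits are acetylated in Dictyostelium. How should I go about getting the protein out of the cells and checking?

Pull down the whole complex through one GFP-tagged subunit and send it for mass spectrometry. Check the Dicty Stock Center for existing strains.

Wash about 100 million cells and lyse on ice in 50 mM Tris pH 7.5, 150 mM NaCl and 0.5% NP-40. Add plenty of protease inhibitors, plus 10 mM nicotinamide and 1 µM trichostatin A to block deacetylases. Clear, bind to GFP nanobody beads for an hour at 4°C, and wash, processing GFP-only cells alongside.

Check a portion on a stained gel, then request a search for lysine acetylation, scored separately from the common N-terminal kind. An acetyl-lysine blot is a cheaper first look, but it misses sites, and actin runs close to Arp2. A tag can sometimes suppress acetylation of the subunit carrying it, so if that one looks negative, recheck it untagged by pulling down through a different subunit.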